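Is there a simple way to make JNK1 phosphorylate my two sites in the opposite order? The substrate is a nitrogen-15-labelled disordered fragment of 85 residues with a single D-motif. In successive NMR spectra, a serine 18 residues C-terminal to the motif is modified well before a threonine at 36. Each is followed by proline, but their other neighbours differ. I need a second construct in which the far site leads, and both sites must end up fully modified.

Most people would first relocate the D-motif so that the far site becomes the near one, expecting the tether to favour it. That is likely to disappoint. Shifting spacing within about 13 to 43 residues downstream does little, and putting the motif after the sites leaves them upstream, where they react very slowly and may stall short of completion. Your serine probably leads because of its identity and its neighbours.

First, leave the motif and both positions alone, and give the two sites matching flanks, prolines included. This deserves the most care, because flanks can override JNK1's preference for serine over threonine.

Second, make two constructs on that background. One has serine at 18 and threonine at 36. The other has threonine at 18 and serine at 36, and should favour the far site.

Third, assign the peaks using single alanine mutants, then record time courses under identical conditions. Fit each occupancy to p(t) = 1 − exp(−kt). Allow about 3/k_slow for the late site to reach 95%, and confirm that it does.

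Fourth, work out r = k_fast/k_slow separately for each construct, since serine has no fixed advantage. Late-site occupancy is 1 − 0.1^(1/r) when the early site hits 90%. A twofold ratio leaves it at 68%, whereas a tenfold ratio holds it to 21%.

Fifth, if the order fails to flip, suspect residual flank bias. Extend the matched region, or return to your original fragment and exchange the acceptors along with their flanks.

Finally, inspect the curves for lags and see whether either alanine mutation changes the remaining site's rate. If the sites are independent, the order is statistical, with r/(1 + r) of molecules modified at the faster site first.

The support comes mainly from c-JUN, other labs have had mixed results, and matched-flank reversal still needs testing. A construct with only the motif shifted a few residues will show whether spacing matters in your fragment.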